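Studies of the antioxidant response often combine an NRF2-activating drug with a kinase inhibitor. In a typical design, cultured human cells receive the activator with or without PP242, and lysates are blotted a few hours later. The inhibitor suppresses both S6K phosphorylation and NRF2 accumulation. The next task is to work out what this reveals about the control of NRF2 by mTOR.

An explanation comes easily: NRF2 is short-lived, mTORC1 promotes translation, and so inhibition cuts off the supply. Yet HEK293T cells can lose induction under PP242 and retain it under Torin1, rapamycin or starvation. Loss of phospho-S6K proves that the drug reached mTORC1 without showing why NRF2 changed. Repetition does not help, since off-target effects are reproducible too. Begin by establishing the target.

1. Set up vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation in parallel, each with and without about four hours of activator. Hold oxygen constant, because hypoxia can weaken induction by electrophiles.

2. Start with 250 nM Torin1 and 20–100 nM rapamycin. Give priority to Torin1, a chemically distinct active-site inhibitor. Rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity, so it cannot settle the question.

3. Blot NRF2, a loading control, phospho-S6K and phospho-4E-BP1, adding phospho-AKT Ser473 for any mTORC2 claim. Adjust PP242 and Torin1 until they suppress the phosphorylation markers equally.

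4. For every treatment, subtract normalized NRF2 without activator from normalized NRF2 with it. Test whether this induction differs from that in vehicle.

5. Report a probable off-target effect if only PP242 blocks induction. If both active-site inhibitors do, seek genetic confirmation of mTOR's role.

6. Finally, block degradation for three to four hours with 10 μM MG-132 or 2 μM MLN4924, with and without inhibitor. Normal accumulation argues against reduced synthesis. Diminished accumulation does not identify the responsible target.

The off-target interpretation rests on sparse blot evidence from one cell line, with no genetic confirmation or known alternative target. Findings elsewhere are mixed, and mTOR may matter in other cells or during longer inhibition. Run the comparison in your own system before adopting either conclusion.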